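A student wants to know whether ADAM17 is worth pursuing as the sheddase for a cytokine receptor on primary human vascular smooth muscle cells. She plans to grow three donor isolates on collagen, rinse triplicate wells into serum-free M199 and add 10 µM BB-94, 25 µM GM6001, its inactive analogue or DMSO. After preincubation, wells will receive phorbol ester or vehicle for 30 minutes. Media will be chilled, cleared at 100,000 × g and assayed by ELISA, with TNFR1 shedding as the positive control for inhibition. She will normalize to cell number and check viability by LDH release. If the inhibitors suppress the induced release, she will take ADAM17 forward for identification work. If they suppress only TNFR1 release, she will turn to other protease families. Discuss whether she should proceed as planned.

Her decision depends on the inhibitors fully blocking ADAM17 during the stimulus, so I started with the doses. Both hydroxamates inhibit the isolated enzyme at roughly nanomolar concentrations and cellular shedding at up to a few micromolar. At 10 and 25 µM they should be in comfortable excess, with no serum to bind them and too little metalloprotease in the cells or collagen coat to soak them up. Preincubation lets them bind before phorbol ester activates shedding, which takes only minutes.

Thirty minutes also suits the question. It allows substantial cleavage but little new receptor synthesis or induced secretion of a soluble splice form. A much longer incubation could exhaust the surface receptor in uninhibited wells and let the inhibited wells catch up. Receptor on vesicles or debris could imitate shedding, but the 100,000 × g spin removes most of that, and LDH will reveal lysis.

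The tightest margin is probably detection. As a rough estimate, 200,000 cells releasing a thousand molecules each yield 0.3 femtomoles, or about 10 to 20 picograms of ectodomain. In half a millilitre, that lies toward the lower end of many ELISAs. However, too little signal would be obvious as a missing difference between phorbol ester and vehicle. Both of her decisions require measurable induced release, so this is unlikely to send her the wrong way.

Neither inhibitor distinguishes ADAM17 from ADAM10 or the matrix metalloproteinases. That would undermine a claim of identity, but she is only deciding whether identification work is worthwhile, and rapid, phorbol-induced release blocked by both compounds and spared by the inactive analogue justifies it. Conversely, TNFR1 is an ADAM17 substrate, so suppressing its release while her receptor keeps appearing would be good evidence for another mechanism under this stimulus.

She should proceed as planned. I am fairly confident that the risk of a misleading answer is low, because the controls expose the plausible failures and her conclusions stay within what the experiment can show.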